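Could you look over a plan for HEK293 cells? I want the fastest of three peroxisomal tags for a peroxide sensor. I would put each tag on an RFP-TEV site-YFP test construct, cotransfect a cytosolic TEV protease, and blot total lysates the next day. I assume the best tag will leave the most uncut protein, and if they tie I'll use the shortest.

Picking the strongest uncut band assumes that faster import shows up as less cleavage. In budding yeast on glucose, fast and slow tags can look equally cut even though microscopy separates them. That comes from visual inspection of just one reporter's blot, and whether human cells behave similarly is open.

Measure peroxisomal over cytosolic RFP brightness by confocal, since RFP severed from its tag before import is stranded outside. Include known fast and slow tags at zero, intermediate and high protease, and divide each sample between imaging and a rapidly quenched, quantitative blot. Confirm the order with a protease-free import assay suited to your cells.

Why would different tags give matching bands? Nobody knows yet. The protease might ride in on its substrate and cut inside, but that is untested, and the eye might simply miss a real difference. RFP location is informative either way.

Use your blot only if the uncut fraction follows peroxisomal RFP across the controls. If imaging alone separates them, take the tag with the highest ratio.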